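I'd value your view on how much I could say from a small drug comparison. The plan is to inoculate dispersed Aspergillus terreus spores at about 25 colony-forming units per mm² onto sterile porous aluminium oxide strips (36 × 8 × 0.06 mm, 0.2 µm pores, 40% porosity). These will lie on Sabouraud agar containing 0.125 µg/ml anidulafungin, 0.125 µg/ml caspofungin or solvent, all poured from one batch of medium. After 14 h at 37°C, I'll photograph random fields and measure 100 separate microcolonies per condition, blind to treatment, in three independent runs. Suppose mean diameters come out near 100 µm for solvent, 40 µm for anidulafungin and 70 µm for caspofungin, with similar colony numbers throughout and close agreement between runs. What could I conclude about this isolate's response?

The first thing I notice is that the fungus feeds through a strip, so I'd ask whether nutrient supply or surface wetness could be setting colony size. But the strip is only 60 µm thick and 40% open, its pores fill by capillarity, and small nutrients diffuse that far in roughly seconds. That is negligible over 14 hours for colonies this small. All three groups also sit on the same support and medium, so any modest germination delay is shared, and controls reaching 100 µm are clearly growing. The strip wouldn't explain your differences.

So I'd take the numbers at face value. Anidulafungin reduces mean diameter by about 60% relative to solvent, and caspofungin by about 30%. Similar colony numbers suggest that about as many spores establish colonies with either drug as without, and that the drugs restrict their subsequent extension. That fits the way echinocandins act on growing Aspergillus hyphae.

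I'd show the means from each run and compare treatments within runs, treating the three runs as your replicates. With blind measurement and close agreement, gaps that large would be convincing.

You could say that both drugs inhibit early microcolony growth of this isolate without appreciably reducing colony formation, and that at 0.125 µg/ml, after 14 hours under these conditions, anidulafungin inhibits it more strongly than caspofungin.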